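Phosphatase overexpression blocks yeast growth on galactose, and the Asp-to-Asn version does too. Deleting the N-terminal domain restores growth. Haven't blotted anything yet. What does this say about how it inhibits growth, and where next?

It doesn't yet show that inhibition is independent of catalysis. The excess protein may well sequester a partner or substrate through its N-terminal domain, but an Asp-to-Asn mutant can also retain enough activity to block growth when strongly induced. The truncation tells you little until you blot it, because it may simply be unstable or poorly expressed.

Compare your glucose plates too, since GAL promoters leak slightly. If only wild type grows poorly there, that supports a role for catalysis. If both grow normally, try intermediate expression from a titratable promoter, as galactose may be saturating the assay.

The Asp matters too. If it is the nucleophile of a HAD-family enzyme, the mutant should be essentially dead. If it is the general acid of a PTP, the mutant can retain some activity and trap substrates, blocking growth by a different route from wild type. In that case, test Cys-to-Ser with the conserved active-site Arg also mutated to weaken binding. The other possibilities are that the N-terminus just delivers the protein to where it does harm, or that it drives aggregation.

Blot first. Grow wild type, mutant, truncation and empty vector in selective raffinose medium, add 2% galactose at mid-log phase, and harvest after about four hours by TCA or alkaline lysis. Use the same C-terminal tag throughout, and check that the tagged full-length protein is still toxic. Use fresh transformants kept on glucose until that culture, since suppressors accumulate quickly. If the truncation is scarce, try other boundaries guided by an AlphaFold model. If levels are comparable, the domain really is required.

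Meanwhile, build the N-terminal domain alone, fused to GFP, and spot it alongside the others on glucose and galactose. Toxicity would strongly support sequestration or aggregation, while no effect could mean that both domains are needed. GFP fusions of the full-length and truncated proteins will show altered localisation or foci. Assay the mutant's activity, or add a second active-site mutation, before calling the effect independent of catalysis.

If sequestration holds up, compare full-length and truncated proteins by immunoprecipitation and mass spectrometry, or screen a 2-micron library for suppressors, since extra copies of the titrated partner should rescue growth. Recheck expression in any hits, because many will merely reduce GAL induction.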